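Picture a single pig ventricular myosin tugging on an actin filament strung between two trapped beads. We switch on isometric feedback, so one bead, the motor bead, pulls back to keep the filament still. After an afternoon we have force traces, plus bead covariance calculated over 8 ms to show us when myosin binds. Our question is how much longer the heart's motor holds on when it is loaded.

You might trust every return to unbound covariance as a release. But under feedback, covariance can flick all the way up while myosin hangs on, so one long attachment gets counted as several short ones.

Ask two things of each gap. Is it under two windows, here 16 ms? Did motor-bead force stay away from baseline? If both answers are yes, stitch the neighbors together. Do that before you filter or measure, because throwing out fragments cannot recover lost time. Two windows is only a rule of thumb, so change it and see whether your rates move.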